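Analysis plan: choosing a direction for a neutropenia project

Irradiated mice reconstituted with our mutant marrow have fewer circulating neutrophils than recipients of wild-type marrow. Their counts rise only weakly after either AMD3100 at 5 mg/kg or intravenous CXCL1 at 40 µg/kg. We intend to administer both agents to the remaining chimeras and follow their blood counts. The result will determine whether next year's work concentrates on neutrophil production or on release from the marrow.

Blood counts after two mobilizing agents are interpretable only if the animals remain well, and with this pair that can depend on timing. Concurrent delivery at these doses can cause rapid death in wild-type as well as mutant chimeras. It could cost us the cohort, and deaths might be wrongly attributed to the mutation. We will proceed as follows.

1. Administer AMD3100 and start a timer for that mouse. Inject CXCL1 intravenously after 20 minutes, and record this as time zero. Do not combine the solutions or shorten the wait.
2. Begin with a few chimeras of each genotype, using the final routes. The danger is thinly evidenced and laboratories disagree, so it may not apply everywhere, and this pilot is our check on the schedule. Set humane endpoints beforehand and observe without interruption after the second injection. Suspend work and reassess dose, route and spacing at any sign of distress.
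3. Match the timing in single-agent and control groups with vehicle injections.
4. Draw small samples before treatment and at one, two and three hours. Dilute combination samples about twofold further than single-agent samples, then refine from the pilot.
5. Divide each absolute neutrophil count by that mouse's pretreatment count, and present both measures.
6. Check the wild-type response first. These mice should stay well and reach about 10 to 14 times baseline, above either agent alone but no more than about double. That roughly additive result means the challenge is working.
7. Compare absolute peaks between genotypes. Mice with excessive retention can rise around 40-fold with the spaced pair, but a low starting count inflates that ratio, so it does not imply a larger reserve.

If mutant absolute counts approach those of controls, we will prioritize retention. If they remain low, we will examine marrow neutrophil numbers and maturation before concluding that production is impaired.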